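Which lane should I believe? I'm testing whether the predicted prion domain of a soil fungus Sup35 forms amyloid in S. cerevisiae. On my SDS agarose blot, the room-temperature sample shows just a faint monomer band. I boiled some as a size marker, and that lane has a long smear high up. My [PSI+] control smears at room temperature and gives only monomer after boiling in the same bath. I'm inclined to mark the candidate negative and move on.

Read the two together, and keep the candidate. That pattern is evidence of heat-resistant amyloid.

The rule that a smear must be present unheated and vanish on boiling comes from familiar prions. An unfamiliar domain can make polymers that partly survive boiling, and these may not enter the gel beforehand. Your faint band could simply be the soluble fraction. The likely explanation is that heat fragments very large assemblies, though this is unproven and the published observations are limited.

For new domains, always run both treatments and count a polymer smear in either one. Don't switch to boiling everything, or you will erase the heat-sensitive amyloids. Your control collapsed in the same bath, so inadequate heating is an unlikely explanation.

To confirm, clear fresh lysate gently (1,600 g, 10 minutes), add SDS buffer, and give the two halves about 7 minutes at their respective temperatures. Add a soluble control and blot the wells, where unheated material may be sitting.

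Detergent resistance doesn't prove structure, so also look in cells for assemblies that stain with thioflavin T and survive 10 minutes in 10% 1,6-hexanediol with a permeabilizing agent.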